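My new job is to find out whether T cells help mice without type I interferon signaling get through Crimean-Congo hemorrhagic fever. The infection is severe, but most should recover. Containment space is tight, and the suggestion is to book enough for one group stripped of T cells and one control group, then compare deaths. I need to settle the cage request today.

The standard shortcut is to deplete CD4 and CD8 cells together, but I could wrongly dismiss both that way. In this kind of infection, mice missing both survive better than mice missing either. Results aren't consistent between labs, so I need to see the pattern in our own animals. I also need daily weights and tissue virus around day 21, because counting deaths misses slow recovery and poor clearance. I'll request cages for isotype, anti-CD4, anti-CD8 and combined groups, all in the same cohort.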